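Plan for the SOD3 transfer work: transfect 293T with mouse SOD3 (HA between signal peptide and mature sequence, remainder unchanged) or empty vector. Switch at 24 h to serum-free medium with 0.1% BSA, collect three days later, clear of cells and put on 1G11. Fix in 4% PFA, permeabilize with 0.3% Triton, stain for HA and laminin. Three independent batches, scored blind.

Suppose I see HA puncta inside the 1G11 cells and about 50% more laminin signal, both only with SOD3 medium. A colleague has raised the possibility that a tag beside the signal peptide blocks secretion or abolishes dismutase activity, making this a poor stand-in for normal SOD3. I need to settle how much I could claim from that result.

Your HA stain reports where the epitope is, regardless of enzyme activity. If the tag blocked secretion, cleared medium would contain only what leaked from damaged cells, and you would expect little staining. A block is also unlikely by design, since the signal peptide is intact. The tag sits away from the catalytic metal sites and leaves the C-terminal heparin-binding tail, which mediates cell binding and uptake, unchanged. Loss of activity is therefore unlikely too.

Could you get puncta without protein transfer? Leftover plasmid complexes might transfect the 1G11 cells, but the medium change removes most of them, making this a minor concern. The laminin stain has a wider interpretation, because it responds to accessible protein whatever its source, and your treatment includes everything the 293T cells released. Empty-vector medium controls for their usual secretions, though not for any that SOD3 alters.

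You could claim that 1G11 cells take up HA-SOD3, provided optical sections place the puncta inside, and that SOD3-conditioned medium raises laminin staining by about 50%. The tag is no good reason to discount either finding. Claiming that dismutase activity causes the increase would additionally need an activity assay and a catalytically inactive SOD3 control.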